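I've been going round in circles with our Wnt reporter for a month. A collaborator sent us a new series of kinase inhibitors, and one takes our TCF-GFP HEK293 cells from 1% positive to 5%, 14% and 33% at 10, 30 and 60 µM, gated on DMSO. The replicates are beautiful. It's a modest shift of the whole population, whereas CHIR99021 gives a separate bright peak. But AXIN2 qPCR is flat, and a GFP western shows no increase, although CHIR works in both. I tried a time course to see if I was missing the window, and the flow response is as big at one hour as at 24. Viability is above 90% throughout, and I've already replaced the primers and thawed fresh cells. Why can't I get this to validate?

Your compound is very likely fluorescent in the GFP channel, pushing negative cells over the DMSO gate just as reproducibly as real induction would. That would explain a dose-dependent shift of the whole population without extra GFP protein or AXIN2, and one hour is too soon for a full transcriptional reporter response. Your qPCR and western are probably right.

1. Treat parental HEK293 cells, lacking the reporter, with DMSO and 10, 30 and 60 µM compound for an hour. Run them beside treated reporter cells at identical settings. The same shift in both confirms the artefact, whether from the compound itself or induced autofluorescence. Then gate each reporter sample on parental cells given the same dose, using one rule, such as the 99.5th percentile. I'd expect your increase to disappear.

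2. Check any neighbouring channels in your existing files, using CHIR as the true GFP pattern. Compound fluorescence often appears strongly in violet-excited channels too. Compare medians, since a small shift across a tight gate inflates percent positive.

3. If the parental cells stay flat, try a reporter with mutated TCF sites to check whether the signal depends on TCF at all.

For the rest of the series, include a parental control at every dose to set the gate and subtract its median, because related compounds may share the fluorescence. Extra washing may not remove it, so rank them by AXIN2 qPCR or TOPFlash/FOPFlash luciferase with Renilla normalisation. Ask your collaborator for excitation and emission spectra and the biochemical potencies too, as 10 to 60 µM is high enough for many kinase inhibitors to act off target.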